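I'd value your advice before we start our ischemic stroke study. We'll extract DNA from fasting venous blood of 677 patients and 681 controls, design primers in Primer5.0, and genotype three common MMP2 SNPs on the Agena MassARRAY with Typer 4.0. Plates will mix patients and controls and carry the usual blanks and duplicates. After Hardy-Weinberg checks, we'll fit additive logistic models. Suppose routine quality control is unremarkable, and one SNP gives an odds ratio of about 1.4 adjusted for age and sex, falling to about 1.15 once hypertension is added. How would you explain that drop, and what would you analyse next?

On the log scale, that is a fall from 0.34 to 0.14, or roughly 60%. Could miscalled genotypes do it? With mixed plates and clean duplicates, errors should be rare, and both models use the same calls, so errors would slightly weaken both estimates without creating this gap.

The allele must therefore track hypertension in your sample, assuming both models include the same people. Hypertension cannot change genotype, and MMP2 remodels vessel walls, so a path through blood pressure is plausible. A drop this large needs a strong link for a common SNP, though, so ancestry or recruitment could contribute. The remaining 1.15 would have an interval of roughly 0.97 to 1.36, leaving a direct effect unresolved.

My leading explanation is partial mediation by hypertension, with 1.4 estimating the total effect. Next, test the SNP against hypertension in controls, checking how they were recruited, and examine stroke associations by hypertension status with an interaction term. Then run a mediation analysis suited to case-control sampling, with bootstrap intervals and adjustment for shared causes such as obesity and diabetes.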